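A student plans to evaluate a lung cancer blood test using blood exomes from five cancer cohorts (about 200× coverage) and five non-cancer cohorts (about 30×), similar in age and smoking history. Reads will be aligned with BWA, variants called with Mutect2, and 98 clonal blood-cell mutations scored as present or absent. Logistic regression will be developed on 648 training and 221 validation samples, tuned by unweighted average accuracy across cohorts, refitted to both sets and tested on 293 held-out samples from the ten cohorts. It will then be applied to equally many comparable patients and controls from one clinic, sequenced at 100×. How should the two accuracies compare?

Let's draw the two groups and ask what separates them. Age and smoking are similar, but every cancer cohort is at about 200× and every control cohort at about 30×. Our features are small blood-cell clones, so their detection depends on depth.

We can size that with a mutation in 3% of reads, supposing roughly that a call needs three supporting reads. At 200× we expect six and detect it about 94% of the time. At 30× we expect 0.9 and detect it about 6% of the time. Identical biology can therefore produce a fifteenfold difference in calls. Only if most clones were large, around 20% of reads or more, would this become minor, and most blood clones are smaller. Study-specific capture and library artefacts could add further separation.

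Does our validation protect us? The 293 held-out samples come from the same ten cohorts, so they carry the same shortcut. Averaging accuracy equally across cohorts stops a large cohort from dominating, but it still rewards recognising depth, because each cohort has only one label. Refitting does not change that.

Now we move to the clinic, where everyone is at 100×. Our example mutation is detected about 58% of the time in carriers from either group. Controls show more mutations than the training controls did, and patients show fewer than the training cases did. The shortcut disappears, and the decision threshold is misplaced as well.

We should expect high held-out accuracy and much lower clinic accuracy, probably near the 50% chance level, with many false positives likely. A real cancer association could keep it somewhat higher, but the internal test cannot tell us by how much. The student should downsample cases to 30× and retrain as a diagnostic check, then develop the test on cases and controls sequenced together at adequate depth, keeping the clinic set for independent evaluation.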